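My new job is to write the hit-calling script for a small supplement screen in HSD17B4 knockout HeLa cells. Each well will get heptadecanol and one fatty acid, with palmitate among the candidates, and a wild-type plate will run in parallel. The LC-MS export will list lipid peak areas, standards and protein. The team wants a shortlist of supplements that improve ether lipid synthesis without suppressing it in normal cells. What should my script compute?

Above all, I need to keep PE(O-39:7) and PC(O-37:4) in separate columns and call hits on each. Palmitate shows me why. In this knockout it brings labeled ether PE almost all the way back and does nothing to labeled ether PC. In wild-type HeLa it takes PC down a long way and PE only slightly. A PC-only script would reject it twice, as ineffective and as a pathway inhibitor, and neither call would be justified. A summed score would muddy both effects.

For each marker I'll compute area divided by class-standard area divided by protein, minus the same figure for vehicle wells without heptadecanol. I must get those wells onto the plate map.

Then I'll compare each treated knockout with untreated knockout, untreated wild type and treated wild type, so that a sinking control can't pass for improvement.

The palmitate pattern isn't established for the other fatty acids, so I'll have the script print both responses for every candidate. Anything that restores PE alone goes on the shortlist as "rescues ether PE."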